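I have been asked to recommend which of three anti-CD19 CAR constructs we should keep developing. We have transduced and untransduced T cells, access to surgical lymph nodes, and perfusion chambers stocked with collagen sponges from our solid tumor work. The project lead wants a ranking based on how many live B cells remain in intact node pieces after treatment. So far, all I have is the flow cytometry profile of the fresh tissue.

Each B cell count will come from whatever stays in a piece through three days of flow. Between sponges, lymphocytes drift into the medium and viability drops, so my ranking could reflect uneven cell loss as much as killing.

I will therefore omit the sponges and set four 3 mm cubes per chamber in 300 µL of 0.5% agarose at 40 °C. I will perfuse with 10 mL of medium, moving 3 mL back and forth at 1 mL/min.

At 24 hours I will add one CFSE-labeled T cell per tissue B cell, then harvest 48 hours later. The gel stays on. Its pores sound too small, but enough CAR T cells reach the tissue to deplete B cells.

For each donor, depletion = 1 − (live B cells with CAR ÷ live B cells with untransduced cells), using matched pieces. I will score entry separately in sections, since better entry need not mean better killing.

The supporting evidence is limited, so I will repeat across donors. My ranking cannot promise patient benefit.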